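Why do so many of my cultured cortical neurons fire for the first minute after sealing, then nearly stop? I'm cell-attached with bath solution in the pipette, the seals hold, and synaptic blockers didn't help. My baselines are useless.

Most likely you're provoking that first minute of firing by sealing, and the near silence is closer to the real baseline. Pipette outflow and indentation open mechanosensitive channels, causing a calcium plateau and a depolarization that can fire the cell for tens of seconds. That needs neither synapses nor a potassium puff, so blockers and bath solution in the pipette won't prevent it.

There are three causes worth checking, in this order:

- Mechanical stimulation should ease with a gentler approach, though it may not vanish. Use about 10 to 20 mbar of positive pressure, stop at the first dimple, and use little or no suction. Back off a micron or two if the tip is pressing on the soma.
- Current through the pipette can drive a cell across a tight seal. Zero the offset before contact, turn off the test pulse, and use I=0 or adjust the command for zero holding current. Check that you aren't leaving −70 mV on after sealing.
- The patch may be partly rupturing despite a good seal, letting sodium and calcium in until the cell goes into depolarization block. Suspect this if spikes speed up, shrink and broaden before stopping, and discard those cells. Spikes that keep their shape as they slow suggest recovery.

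The quickest test is to record five cells in loose patch, at roughly 10 to 50 MΩ with minimal pressure and no suction. If the early firing disappears, sealing was responsible, and you can stay in loose patch. Otherwise, the approach itself may be enough, and calcium imaging will show whether activity starts as the tip closes in, even just before contact.

For usable baselines in either configuration, wait a fixed ten minutes after sealing (five at minimum), because the calcium rise can spread to neighbors and leave them more excitable for minutes. Restart the clock after any nearby approach, including failed ones, and bin spikes by minute to check that the rate has settled. Then record for at least five more minutes, since cultures often fire in widely spaced bursts. Leave the blockers out, because most cortical neurons are nearly silent without synaptic input. If you need more firing to measure a decrease, record at 32 to 34 °C with 4 to 5 mM potassium, 1.2 mM calcium and 0.8 to 1 mM magnesium in every group.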